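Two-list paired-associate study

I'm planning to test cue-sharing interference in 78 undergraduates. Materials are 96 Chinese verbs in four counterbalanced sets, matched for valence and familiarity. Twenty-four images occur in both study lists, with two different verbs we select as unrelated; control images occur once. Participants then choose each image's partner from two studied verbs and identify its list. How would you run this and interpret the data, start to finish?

Let's start with the materials. Four sets of 24 verbs give us overlapping and control pairs in each list, so we need 72 images and have 48 pairs per list. Classic interference designs used syllables or words whose pairings were arbitrary and whose responses were distinct. Do our verbs qualify?

If two verbs sharing an image were related, students might integrate or confuse them, changing the effect for semantic reasons. That would require relatedness to be systematically greater within overlapping pairs. We select them as unrelated and rotate the sets, so a few stray associations should add only noise. While screening, we can also exclude shared characters and homophones.

The classic method also relied on recall, whereas we supply the answers, which usually reduces competition. We should therefore expect a modest accuracy effect. Because both options were studied, verb familiarity alone will not solve the task. The foil must come from another image, ideally from the same list and condition, and never be that image's other partner.

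We would counterbalance images and verbs, pilot for accuracy around 70–85%, and present each pair for about three seconds in random order, with a short distractor after each list. At test we would intermix conditions, balance response sides, and balance which partner of a repeated image comes first. We would record the choice, its latency and the list judgement, then model accuracy by overlap, list and their interaction, allowing for participant and item variation.

The design is sound, and we would expect somewhat poorer, slower choices for overlapping pairs. A deficit against same-list controls indicates retroactive interference in list one and proactive interference in list two. We would treat latency as supporting evidence and analyse list judgements separately, since a control image can itself signal its list. An accuracy cost can reasonably be attributed to sharing a cue, though it would not show that either memory was erased.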